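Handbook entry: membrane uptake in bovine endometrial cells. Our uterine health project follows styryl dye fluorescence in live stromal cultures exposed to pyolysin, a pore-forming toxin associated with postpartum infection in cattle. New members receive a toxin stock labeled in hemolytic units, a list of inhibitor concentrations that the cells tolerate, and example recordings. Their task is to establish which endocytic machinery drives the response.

The recorded brightness comes from all the membrane that dye can reach, so injured cells may brighten even when endocytosis is blocked. An otherwise harmless inhibitor can worsen toxin injury. Support for this is slim and comes from glia, so check each pairing here.

1. Titrate pyolysin on stromal cells to well below the lytic range, because hemolytic units predict their sensitivity poorly.
2. At every dose, measure the propidium iodide-positive share of cells during imaging with vehicle, inhibitor, toxin and both. The last group matters most, since it alone reveals joint injury.
3. Reduce the toxin until that share is below about 5% and the inhibitor no longer raises it. Failed inhibition in damaged cultures is ambiguous. If stimulation disappears first, choose another inhibitor.
4. Calculate F(t)/F(0) with toxin divided by F(t)/F(0) without it, keeping inhibitor treatment matched to account for basal effects. Compare areas under the curves within each session.
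5. Verify drug activity and repeat with an unrelated perturbation under the same injury checks, because one drug cannot establish a route.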